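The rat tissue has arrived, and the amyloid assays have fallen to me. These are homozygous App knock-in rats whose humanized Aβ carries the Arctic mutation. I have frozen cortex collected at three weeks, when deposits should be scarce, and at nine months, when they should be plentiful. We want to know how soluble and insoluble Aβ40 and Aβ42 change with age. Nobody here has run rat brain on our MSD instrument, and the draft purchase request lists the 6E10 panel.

Before signing that request, I should ask what favors 6E10. Its epitope is untouched, whereas the 4G8 site contains the Arctic residue. That justifies testing, but it cannot name a winner. An antibody may tolerate the change, and its performance also rests on assay noise and on which forms of Aβ are present and exposed. Indeed, limited evidence favors the 4G8 panel in young homozygous Arctic mice. I cannot assume the same for rats at either age, so I am amending the order to a plate of each.

1. I will prepare Tris-buffered saline homogenates and collect the supernatants after one hour at 100,000 g. The pellets will then be extracted for three hours in 5 M guanidine.
2. I will make a pool for each age and fraction and divide it between the panels. This matters most, since clean calibrators lack the background and peptide mixture of cortex.
3. Titrations will start from undiluted supernatant and 1:20 pellet extract. The older rats will probably need far more dilution.
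4. Standards will contain as much guanidine as the wells they serve, meaning 250 mM for a 1:20 sample.
5. I will score each peptide separately for linearity, spike recovery and the highest dilution still quantifiable. The panel that holds up furthest gets the full order. The three-week pools will weigh most because they have the least signal to spare, but the panel must also pass at nine months.

Whichever I choose could still underestimate mutant peptide. My table will therefore show Aβ42/Aβ40 as well as concentrations, noting that the ratio escapes this bias only if both peptides are under-read equally. If we later add wild-type rats, absolute comparisons will require synthetic standards matching each genotype's peptide. Heterozygotes would need extra caution, because a single correction may not fit their mixture.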